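When does experience stop being a good guide? Macaques given HIV antibodies by gene therapy often reject them quickly, suggesting that an antibody with mouse binding domains would fare badly too. Yet such an antibody can remain effective for months. The HIV antibodies may be atypical because of their many mutations. A forecast inherits the quirks of the examples behind it.

**Worked case**

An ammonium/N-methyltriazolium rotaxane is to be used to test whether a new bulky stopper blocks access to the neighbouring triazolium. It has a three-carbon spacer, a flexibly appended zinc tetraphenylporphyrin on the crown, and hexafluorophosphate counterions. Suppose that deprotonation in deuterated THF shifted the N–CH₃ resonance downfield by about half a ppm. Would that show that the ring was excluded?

The inference treats departure from precedent as evidence about one variable, although the precedents also differ in another. Any effect of that second difference is then credited to the first. Undecorated shuttles correspond to the HIV antibodies: their upfield methyl shift reflects their own makeup, with no porphyrin contributing to the shielding. The stopper would be blamed for something that the pendant does.

Exclusion has not been shown. When a crown with this pendant does reach the triazolium, the methyl moves approximately 0.6 ppm downfield. The favoured, though unproven, explanation is that the tightly folded dication loses a shielding contact between porphyrin and triazolium on shuttling. Examine the triazolium C–H and adjacent CH₂, where changes near +1.5 and +0.7 ppm indicate arrival. Then switch a porphyrin-free analogue with the same stopper, whose methyl should move upfield if the station is accessible.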